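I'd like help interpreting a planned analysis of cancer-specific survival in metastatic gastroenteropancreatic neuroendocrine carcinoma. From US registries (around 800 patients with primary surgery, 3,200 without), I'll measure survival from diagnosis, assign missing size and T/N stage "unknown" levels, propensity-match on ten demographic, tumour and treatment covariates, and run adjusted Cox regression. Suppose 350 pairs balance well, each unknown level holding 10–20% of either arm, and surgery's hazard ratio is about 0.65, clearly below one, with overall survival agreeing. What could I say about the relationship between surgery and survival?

The first question is what the "unknown" levels conceal. An unoperated patient may lack staging because of being too ill for investigation, so balanced labels need not mean balanced severity. However, if a fifth of each arm were affected and those controls had twice the hazard, the resulting ratio would be only roughly 0.87. Producing 0.65 would take a much larger hidden difference or little overlap in missingness. A complete-case analysis would check this.

Timing also matters, because patients must survive until surgery to count as operated. Early deaths are common in this cancer, so counting from diagnosis favours surgery. Many primaries are removed at or within weeks of diagnosis, though. A wait averaging several weeks might roughly turn 0.70–0.75 into 0.65, whereas explaining the whole association would probably require months. Time-dependent coding of surgery or a three-month landmark analysis would show the extent.

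Selection is harder to bound. Registries record performance status, metastatic volume and Ki-67 poorly, yet these strongly influence both operability and prognosis. They could explain much of the advantage. Agreement with overall survival offers little protection, since most deaths will be cancer deaths.

The supportable statement is that primary surgery was associated with about a 35% lower cancer-specific death hazard among matched patients with similar recorded characteristics. The association will probably persist, somewhat weakened, after accounting for surgical timing. It applies to patients resembling the 350 pairs and does not establish that operating prolongs life.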